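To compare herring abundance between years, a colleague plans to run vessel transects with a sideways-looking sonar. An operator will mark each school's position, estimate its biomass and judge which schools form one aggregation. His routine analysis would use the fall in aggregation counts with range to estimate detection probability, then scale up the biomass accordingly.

Plot summed schools and biomass in equal range bands first, bootstrapping transects for intervals. Fewer aggregations need not mean less herring recorded, so scaling up could inflate the result. In aerial tuna surveys, sightings decline while these sums barely change. Perhaps observers separate close clusters and combine remote ones, or perhaps detours to sightings reveal enough extra schools to replace those missed.

Sonar may behave differently, so let his sums decide. If they fall, he should shorten the range or model detection. If they are convincingly level, he should try biomass per area within that strip as a relative index.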